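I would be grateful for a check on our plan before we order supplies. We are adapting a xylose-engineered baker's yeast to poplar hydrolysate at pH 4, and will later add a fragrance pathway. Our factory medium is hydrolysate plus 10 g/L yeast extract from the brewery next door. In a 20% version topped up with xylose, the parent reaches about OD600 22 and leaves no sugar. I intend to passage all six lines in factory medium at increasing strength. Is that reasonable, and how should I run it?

Yes, use the factory medium for all six. Evolving solely in a process recipe becomes risky when it is so lean that growth stops before xylose, the last sugar consumed. That can happen with urea and minerals, and it calls for enriching most lines and then checking which isolates can manage on the lean recipe. Your factory already supplies yeast extract, and your cultures finish their sugar. You can evolve and select in one medium.

1. Freeze the parent, then start the six lines at 20% hydrolysate with your usual 10 g/L extract. Use the brewery's material, so that the cells adapt to what they will really be fed.
2. While the hydrolysate is under 30%, top it up with 20 g/L xylose. Use 10 g/L between 30% and 50%, and none beyond that.
3. Add 50 mM potassium hydrogen phthalate. Acetate uptake would otherwise push the pH upward and ease the acid stress.
4. Seed each flask at no more than OD600 0.1, particularly in the first weeks, so that cell numbers cannot substitute for tolerance.
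5. Passage when the growth curve flattens, logging lag, density and remaining xylose as routine measures of progress.
6. Move to stronger hydrolysate once lag and density have settled, and work toward about 90%. Save a frozen stock at each increase.
7. Plate all six populations and test several colonies from each in concentrated factory medium. Favour complete sugar use and high biomass, and use lag to separate close candidates. Do this in real hydrolysate, because performance in clean medium says little about behaviour among inhibitors.
8. Repeat the tolerance test after installing the fragrance pathway, since the added burden can delay growth.

You can place the order for the medium you had planned.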